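Dear colleague,

Treating two things alike can put one much further from its best than the other. Cool-adapted fat cells outperform controls in maximal respiration at 31 °C, but can look no better in the usual 37 °C assay. Nobody knows what limits them when warmed.

Protein chemists meet this too. Leave ADP out of every purification, and an ATPase variant may seem unresponsive to its partner, although it responds when prepared with ADP, which perhaps protects it. Either way, an evenhanded protocol hides an ability.

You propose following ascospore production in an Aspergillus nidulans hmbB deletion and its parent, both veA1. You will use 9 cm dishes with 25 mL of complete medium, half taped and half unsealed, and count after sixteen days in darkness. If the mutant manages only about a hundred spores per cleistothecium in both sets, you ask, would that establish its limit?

Your two treatments still share a depth and a deadline chosen for wild type. Those are your assay temperature and purification buffer, and they would lead you to set the limit hundreds of times too low.

Unlike adding or omitting ADP, trying both closures misses the useful condition. The mutant forms normal-sized cleistothecia on deep, unsealed agar, probably because oxygen restriction there falls between your two treatments.

Add a third set for both strains, with 40–45 mL per dish and no tape. Look along the colony rim for the few large bodies, and count them separately at two, four and six weeks. Abundance takes four to six, but viability dwindles towards zero meanwhile, so make week four your main comparison.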